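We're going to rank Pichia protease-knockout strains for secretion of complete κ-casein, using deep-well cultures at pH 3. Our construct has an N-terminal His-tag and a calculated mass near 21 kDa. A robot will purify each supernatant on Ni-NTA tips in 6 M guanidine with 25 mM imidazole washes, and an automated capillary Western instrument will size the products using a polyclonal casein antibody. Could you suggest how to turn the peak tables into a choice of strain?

Most people would add up the peaks at or above 21 kDa and pick the strain with the largest total. That could select a strain that mainly makes fragments. O-linked mannose slows truncated κ-casein enough that, on gels, it can appear at twice the intact mass, and your capillaries also size by SDS mobility. Tagless fragments copurify under your washing conditions too, so the tips do not guarantee even the tagged end.

Identify the peaks by their ends before you rank anything.

1. Make a C-terminally tagged construct and use it in the parent and knockouts. The tag then reports one end while sequencing reports the other. This change matters most.

2. Run reduced eluates with anti-His and anti-casein detection, beside a similar amount of tagged control. A casein peak without tag is a suspected truncation. A peak with both signals still needs its start read.

3. Run concentrated eluates from the parent and promising strains on a slab gel and stain it, looking for small fragments as well. Match bands to peaks with enriched fractions run in both formats.

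4. Transfer a duplicate gel to 0.2 µm PVDF in 10 mM CAPS, pH 11, with 10% ethanol at 100 V for one hour. Have the major bands N-terminally sequenced, including the highest, and ask for secondary starts to be reported.

5. For each start, multiply the residues remaining to the construct's end by about 110 Da. That is the most polypeptide the species can contain, whatever size the software prints.

6. Sequence each shortlisted knockout separately. A pattern resembling the parent's can conceal a different cut.

7. Integrate the peaks that have only the expected start and carry the C-terminal tag, keeping signals within the linear range.

Normalize those areas to the culture volume processed, and take forward the strain with the most verified full-length product.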